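Seeing a mutant virus grow worse than its repaired control, a hasty reader credits the edited gene. But purification and passage fix other mutations, and two stocks that are correct at the target can differ in many proteins. Repeating the experiment faithfully reproduces the effects of those differences.

Now take cultured fly cells, where the clock proteins PER and TIM can enter the nucleus slowly. That looks like timekeeping, but some sublines are probably just short of a transport factor. In each case, something the stock brought with it can be read as the biology under study.

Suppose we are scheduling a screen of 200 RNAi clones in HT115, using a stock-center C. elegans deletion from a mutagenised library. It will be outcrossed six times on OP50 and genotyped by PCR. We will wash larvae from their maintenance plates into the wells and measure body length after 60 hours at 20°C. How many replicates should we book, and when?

Notice that we verify one locus in one environment, then rely on the whole animal in another. Whatever else the stock carries will act in every replicate alike. Our PCR is the virologist's check of the target, and a missing nutrient transporter would be our version of the cells' bottleneck. Six outcrosses still leave a mutation 5 cM away about three times in four. The worms could come out short, and our hits could be modifiers of a deficiency we never meant to study.

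Such mutations exist. Loss of the copper importer chca-1 hardly matters on OP50, but roughly doubles development time on HT115 with no RNAi. So book the validation first. Time several outcrossed lines, wild type and an independent allele to mid-L4 on both foods, in three replicates of over 50 animals, allowing at least five days. Replace washed larvae with bleached eggs, since just 1% OP50 can conceal the delay. Keep a line that matches the independent allele on pure empty-vector HT115, and use its timing and variability to schedule the screen.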